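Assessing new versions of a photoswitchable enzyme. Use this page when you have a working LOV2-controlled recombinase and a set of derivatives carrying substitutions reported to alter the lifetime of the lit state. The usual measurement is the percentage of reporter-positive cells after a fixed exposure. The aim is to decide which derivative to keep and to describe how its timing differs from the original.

These percentages arise from all the excision since the enzyme was first expressed, including any that happened in darkness. Lifetime mutations, both fast and slow, often loosen the cage, so a strong signal may be mostly leak.

1. Start by expecting higher background. Run unlit and lit cultures of every derivative and the original, matching temperature and growth time, because both affect conversion.
2. Remove constructs that leak or ignore light, because their signals cannot be read simply as timing.
3. Measure maximum conversion, which plasmid loss can limit. Record the dark value next to (light − dark)/(maximum − dark), since subtraction alone hides leak.
4. Give the rest 10- and 60-second cycles with 10–50% illumination. Shortening the gaps rescues a faster switch but not a weak enzyme.
5. Describe timing relative to the original, using these measurements. The shift in a fusion can be a small fraction of the published one.

Support for this expectation is limited and inconsistent across labs. Your unlit cultures will show whether it holds for your design.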